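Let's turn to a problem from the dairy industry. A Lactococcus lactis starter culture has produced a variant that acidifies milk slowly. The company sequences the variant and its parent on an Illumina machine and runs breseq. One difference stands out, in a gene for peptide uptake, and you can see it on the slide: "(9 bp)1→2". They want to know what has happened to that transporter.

You may be tempted to answer that it gained three amino acids. But lactococci carry active insertion sequences, many of which duplicate their landing site. Short reads can't span the element, and breseq may print just that duplication. So when the length fits an element's target site, assume for now that a kilobase or so interrupts the gene. Then test it, because real tandem duplications happen too. Run PCR from both flanks, beside the parent, allowing extension for several kilobases. Nine bases barely move the band, whereas an element typically adds 0.5–2 kb.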